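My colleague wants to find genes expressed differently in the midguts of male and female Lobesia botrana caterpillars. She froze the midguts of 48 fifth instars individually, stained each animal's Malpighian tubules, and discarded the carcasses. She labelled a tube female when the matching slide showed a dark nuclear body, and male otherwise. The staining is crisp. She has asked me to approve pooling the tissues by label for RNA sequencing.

The pooling should wait, because the male pools may contain females. The body is made of W chromosome copies. Although obvious in third instars of this moth, it is tiny or absent in the highly polyploid nuclei of fifth instars, however crisp the stain. Mixing female tissue into male pools would shrink real expression differences and could make female-specific transcripts appear shared.

She can keep the female label wherever a body appears consistently, even a small one. Every other tube should be relabelled as undetermined. Searching the smaller nuclei may recover some females, but that approach is untested, and animals that remain negative still cannot serve as males. An even split between the labels would not prove them right. The share of females missed is unknown, and even a measured detection rate would not reveal which tubes are wrong.

I recommend dissecting fresh fifth instars and identifying testes or ovaries before freezing each midgut. She should collect both sexes together so that batch is not confounded with sex. Third instars, with independently sexed controls, are an alternative if that age suits her question.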